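You could glance at unchanged RNA in two brain regions and declare that a mouse line built to delete genes in brown fat leaves the brain alone. You would miss its activity in the choroid plexus, a small structure outside those samples. A tool can look selective simply because its other targets went unexamined.

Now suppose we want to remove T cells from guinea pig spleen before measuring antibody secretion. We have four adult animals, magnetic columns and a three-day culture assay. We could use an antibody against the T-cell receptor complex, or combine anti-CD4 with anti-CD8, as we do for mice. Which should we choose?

The second option carries a claim of selectivity across species, into cells that the claim never covered. Anti-CD4 is our gene-deleting tool, and some B-cell subset could be our choroid plexus. Losing it would lower secretion, and we would blame the absence of T cells.

I would choose the receptor complex. In rats, most splenic marginal zone B cells bear CD4, nearly half at T-cell levels, so CD4 depletion is expected to remove them and spare follicular cells. Mice give no warning of this. For guinea pigs it remains a suspicion, so stain unseparated splenocytes with each candidate antibody alongside B-cell markers, reject any that labels a B-cell subset, and compare subset counts before and after depletion.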